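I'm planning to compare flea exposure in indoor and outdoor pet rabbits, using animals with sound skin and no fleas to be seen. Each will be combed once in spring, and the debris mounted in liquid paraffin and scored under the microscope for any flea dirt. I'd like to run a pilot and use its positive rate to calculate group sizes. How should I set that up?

The calculation will inherit any weakness in your scoring, which depends on noticing perhaps one speck among hundreds of others. A speck that stays intact is probably missed more readily than one that dissolves and marks its surroundings. In dog brushings, microscopy detects traces of flea dirt less often than wet paper does.

Rabbit combings also contain dried blood mixed with rubbish, so I suspect your pilot rate would be too low. You could then recruit the wrong number and understate the difference between groups. It is only a suspicion, as the two methods perform similarly in combed cats, which tend to carry more dirt.

Make the pilot settle this before you fix the numbers. Halve every sample before any liquid touches it. Test one half on white blotting paper, using three drops of water and ten minutes' drying, then tap it clean and look for reddish halos. Have the other half read in paraffin by someone unaware of that result. If rabbits behave like dogs, paper-only positives should clearly outnumber slide-only ones, though check those animals for scratches. Accept either result as positive, calculate group sizes from that combined rate, and score the main study identically.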